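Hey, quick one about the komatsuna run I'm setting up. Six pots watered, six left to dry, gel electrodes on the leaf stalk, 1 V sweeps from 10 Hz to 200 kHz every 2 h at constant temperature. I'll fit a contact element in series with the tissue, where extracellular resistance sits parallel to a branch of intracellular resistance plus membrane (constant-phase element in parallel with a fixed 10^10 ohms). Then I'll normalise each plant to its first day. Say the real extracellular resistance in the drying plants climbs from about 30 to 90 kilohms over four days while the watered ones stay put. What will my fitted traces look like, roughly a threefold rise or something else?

Extracellular resistance is set mainly by the tissue's low-frequency plateau, where membranes block current through the cells. The question is whether the fit can recover that plateau as it moves from 30 to 90 kilohms.

Fixing membrane resistance could bias it, because any real membrane leakage would be assigned to the extracellular path. However, 10^10 ohms simply makes that leak an open circuit, and the true value matters only if it approaches the extracellular resistance. Even at 10 megohms, a thousand times below the assumed value, the fits would give about 29.9 and 89.2 kilohms, a ratio of 2.98. Serious compression would require very leaky membranes, which is more typical of tissue injury than ordinary water stress.

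Contact impedance could also rise as the gel ages or the stalk loses turgor. It is fitted separately, though, and its largely capacitive contribution falls with frequency, whereas the tissue relaxation typically lies roughly in the kilohertz to tens of kilohertz range. The sweep should separate the two unless contact deteriorates enough to hide the tissue arc, which would be visible in the spectra.

The drying traces should therefore climb from about 1 to roughly 3, while the watered traces stay near 1, perhaps with a small daily ripple. Normalisation removes fixed differences in stalk size and electrode spacing. If the rise begins during the first day and that day's mean is the baseline, the endpoint will be somewhat lower: a baseline of 35 kilohms, for example, gives about 2.6.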